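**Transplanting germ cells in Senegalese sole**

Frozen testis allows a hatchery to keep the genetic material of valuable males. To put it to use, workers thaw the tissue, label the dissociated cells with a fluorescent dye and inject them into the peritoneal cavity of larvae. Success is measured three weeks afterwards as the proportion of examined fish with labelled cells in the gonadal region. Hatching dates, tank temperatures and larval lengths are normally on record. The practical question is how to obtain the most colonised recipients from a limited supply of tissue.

Time the injection for the start of metamorphosis. At 22 °C, this comes about 10 days after hatching, at a length near 5.2 mm. Approximately a quarter of such recipients incorporate donor cells.

Immature immunity makes younger larvae seem preferable, yet their incorporation is only around a tenth or less, and they suffer more background mortality. Incorporation is similarly poor once metamorphosis is ending. A short receptive period in the gonad is a possible, unproven explanation.

1. Predict the date from hatchery records, remembering that cold slows development. Failing that, use days ≈ 220 / temperature in °C as an untested guide.
2. Inspect larvae each day as the date nears. Accept early eye migration, and exclude fully settled individuals.
3. Anaesthetise for one minute in seawater containing 75 mg/L MS-222, and deliver about 13 nL of suspension.
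4. Hold replicate groups near 20 °C, with uninjected siblings as controls for mortality and autofluorescence.

The optimum is only loosely established. Injecting small groups on either side of day 10 will help locate it for a particular stock.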